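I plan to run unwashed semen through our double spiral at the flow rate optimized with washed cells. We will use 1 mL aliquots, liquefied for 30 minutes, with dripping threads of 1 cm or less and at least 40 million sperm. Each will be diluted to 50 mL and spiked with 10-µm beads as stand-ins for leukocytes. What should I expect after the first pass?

Skipping the wash means that the sample's own fluid enters the sorter, and any gel that survives dilution can steer particles away from where they would run in buffer. That is the probable reason why viscous semen sends most large beads out with the sperm at first. The sperm stream looks normal, but purification begins only after a pass or two of conditioning.

This behaviour belongs to intermediate and highly viscous samples, with threads longer than 2 cm. Yours are well within the low-viscosity grade, which separates properly from the start at 50-fold dilution.

Expect the great majority of beads at the inner outlet on the first pass, and most sperm in roughly 25 mL from the outer one. Any further passes would add purity and concentration. Go ahead at your usual flow rate, with no passes set aside for conditioning.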